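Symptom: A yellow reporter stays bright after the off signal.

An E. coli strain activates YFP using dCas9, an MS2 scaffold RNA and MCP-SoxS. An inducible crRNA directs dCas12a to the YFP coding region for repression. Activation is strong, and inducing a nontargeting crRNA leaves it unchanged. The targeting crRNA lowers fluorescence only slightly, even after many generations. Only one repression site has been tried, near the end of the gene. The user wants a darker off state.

Action: Retarget the crRNA as you normally would. Guide scaffolds need matching when a plain sgRNA and an MS2 scaffold RNA share dCas9, because the sgRNA can crowd out the activator. Here repression uses dCas12a, and each protein loads its own guide, so leave the scaffolds alone. Try several sites with suitable PAMs near the start of the gene, targeting the template strand, and compare fluorescence with each guide induced and uninduced. Reports of guide interference vary between labs, so keep the nontargeting control to confirm that activation holds.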